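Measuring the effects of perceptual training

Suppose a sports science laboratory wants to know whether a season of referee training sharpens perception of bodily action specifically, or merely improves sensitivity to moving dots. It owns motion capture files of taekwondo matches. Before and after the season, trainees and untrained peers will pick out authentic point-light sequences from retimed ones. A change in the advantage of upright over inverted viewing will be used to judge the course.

The evaluation needs a task that produces an upright advantage to begin with, and this depends chiefly on breaking the timing inside limbs. Retiming whole limbs seems a better probe of body configuration, yet it gives about the same threshold in either orientation. The likely reason is that a figure with sound limbs still looks human, so inversion degrades both choices similarly. With limbs disrupted internally, upright viewers need only about half as much scrambling as inverted viewers.

1. For authentic and retimed figures alike, remove the head and select three limbs at random, each with three joints.
2. Choose a segment of length S, about 1.5 seconds, independently of the authentic segment. Leave spare recording at both ends.
3. Set the strength k = (W − S)/S, where W is the window containing all shifted segments. Sample three offsets uniformly between −kS/2 and +kS/2.
4. Distribute these offsets over the first limb's joints at random. Repeat with the same values, newly ordered, for the other limbs. Plot each joint at time t plus its offset.
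5. Present half the trajectories at once, reassigning dots asynchronously after about 120 milliseconds to hinder tracking.
6. Run one staircase on k per orientation, turning both sequences over on inverted trials. Fit 75 percent correct thresholds and divide each person's inverted value by the upright one.
7. Include a control that gives each entire limb one of the three offsets, matching total perturbation. Keep durations equal and avoid brief clips, since this judgment needs over twice the viewing time.
8. Compare the seasonal change in the main task's ratio between trainees and peers.

At baseline, expect ratios near two in the main task and one in the control, with similar inverted thresholds. If the inverted thresholds differ, look for low-level cues or unmatched scrambling. The evidence is modest and confined to two-person fighting with limited-lifetime dots, so pilot both schemes before using solo figures, walking or continuously visible dots.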